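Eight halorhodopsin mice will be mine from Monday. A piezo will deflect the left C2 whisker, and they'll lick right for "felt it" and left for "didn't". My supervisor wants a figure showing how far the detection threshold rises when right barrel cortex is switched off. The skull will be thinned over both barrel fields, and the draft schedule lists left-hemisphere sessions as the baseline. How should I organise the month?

I should give each hemisphere its own baseline of interleaved laser-off trials, with blanks and barely detectable deflections included. Right-side silencing biases these answers toward "didn't". Left-side silencing biases them toward "felt it", even on blanks, so the draft baseline would magnify the deficit. Since the picture is mixed across labs, I'll check both directions in these mice.

I'll light half the trials, verify suppression by recording, and include sessions where they see light that can't reach the brain. If left-side silencing changes their reports, I'll illuminate both mapped barrel fields, at 30 mW per fibre throughout the trial, and see whether the bias mostly disappears.

The figure needs raw curves, false alarms and d′, or z(hit rate) − z(false-alarm rate), because threshold alone can't separate bias from the accompanying sensitivity loss for faint deflections. A separate cohort with swapped ports will distinguish a favoured answer from a favoured direction.

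I'll book left-side sessions as an experimental condition and reserve the last week for bilateral silencing.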